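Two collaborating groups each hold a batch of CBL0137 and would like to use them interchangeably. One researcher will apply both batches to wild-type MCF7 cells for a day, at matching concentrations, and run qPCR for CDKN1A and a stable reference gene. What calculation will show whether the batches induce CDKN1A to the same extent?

With efficient amplification, product doubles each cycle, so relative abundance is 2^(−ΔCt), where ΔCt is the CDKN1A Ct minus the reference Ct. The shared vehicle baseline cancels, leaving the batch ratio A/B = 2^(ΔCtB − ΔCtA).

CBL0137 can raise p53 targets without p53, though not consistently across labs, so naming the driver would mean testing matched deficient cells. This question concerns only total induction, and the ratio assumes no particular driver. Use replicate wild-type cultures, and treat the batches as equivalent for CDKN1A induction if the ratios stay within a preset margin of one.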